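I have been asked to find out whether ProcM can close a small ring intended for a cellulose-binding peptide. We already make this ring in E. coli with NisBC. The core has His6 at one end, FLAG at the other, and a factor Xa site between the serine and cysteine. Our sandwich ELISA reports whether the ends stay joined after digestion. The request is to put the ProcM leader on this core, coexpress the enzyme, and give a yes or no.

A quick "no" could blame the ring for a failure caused by FLAG. The tags are part of what the enzyme has to accept, and ProcM's tolerance of natural cores need not cover a dense patch of charge. A FLAG-bearing core that NisBC handles well can stay uncyclized with ProcM, even behind the correct leader.

I will therefore build a version with the more neutral HA in place of FLAG and run both. For each, I will capture by one tag, detect the other, and calculate percent resistance as 100 times the digested signal divided by the mock-digested signal. Cultures without ProcM, and mutants with each ring residue changed to alanine, will set the background. I will also replace the serine with threonine, which is less prone to spontaneous closure once dehydrated, so persistent resistance would support enzymatic cyclization.

If HA also stays at background, I will try a natural ProcM substrate and check dehydration, at 18 Da lost per site. The evidence for charge as the cause is thin, so my side-by-side test must decide which tag we keep.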